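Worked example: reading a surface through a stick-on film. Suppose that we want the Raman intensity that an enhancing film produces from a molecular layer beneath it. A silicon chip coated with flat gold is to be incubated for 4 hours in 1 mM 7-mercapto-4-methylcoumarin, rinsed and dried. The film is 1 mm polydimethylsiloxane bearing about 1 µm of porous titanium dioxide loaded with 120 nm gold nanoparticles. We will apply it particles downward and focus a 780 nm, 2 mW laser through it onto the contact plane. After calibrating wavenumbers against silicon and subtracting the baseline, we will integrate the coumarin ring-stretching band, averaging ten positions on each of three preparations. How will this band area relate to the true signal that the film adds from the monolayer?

The signal the film adds is the monolayer's band with the film in place minus its band without it. I'm measuring only the first term, so I need to know whether the second matters.

Could the chip's gold enhance the monolayer by itself? Rough gold can, but flat gold lacks the gaps and sharp features that concentrate the field, and direct illumination does not efficiently launch its surface plasmons. Reflection gives a gain of a few times at most. The coumarin absorbs in the ultraviolet, far from 780 nm, so one layer at 2 mW should be near the noise. By comparison, 120 nm particles close to the gold can enhance scattering locally by very roughly a millionfold. Even if only a thousandth of the molecules occupy such sites, the bare contribution would be around a percent or less. It would need to approach a tenth to matter here. Coupling between the particles and the gold does contribute, but it appears only when the film is applied, so it belongs to what the film adds on this surface.

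Next I wonder whether the film contributes its own band, since I'm focusing through a millimetre of polymer. The coumarin ring stretch lies near 1600 cm⁻¹. The nearest appreciable silicone bands are around 1260 and 1410 cm⁻¹, and titanium dioxide's main bands lie below about 700 cm⁻¹. Neither falls in my window, and baseline subtraction removes the smooth background. Light lost in crossing the film is also part of its real performance and needs no correction.

I therefore expect the band area to closely match the true signal that the film adds from the monolayer on this gold-coated chip, with only a negligible overestimate from the monolayer's unaided scattering.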